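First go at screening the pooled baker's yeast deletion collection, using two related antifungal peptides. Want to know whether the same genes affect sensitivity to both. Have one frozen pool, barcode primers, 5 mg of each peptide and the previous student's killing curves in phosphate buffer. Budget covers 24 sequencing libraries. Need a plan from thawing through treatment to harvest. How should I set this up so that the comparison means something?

Compare the peptides at equal growth inhibition, using doses found in your screening medium. Buffer killing curves will not transfer, and related peptides can differ too much in salt tolerance to share a correction factor.

1. Titrate each separately against the parent strain in low-salt medium, such as half-strength synthetic complete, seeking about 15% and 30% slower growth. Match the screen's cell density and use twofold steps from well below the buffer killing concentration to about 100 µM. Check that 5 mg covers your volumes.
2. Thaw the pool once, freeze spare aliquots and recover four independent cultures for two generations.
3. Sample each at time zero, then split into vehicle and both peptides at both doses, giving 24 libraries.
4. Inoculate 5 mL at OD600 0.06, keeping at least 300 cells per strain, and shake at 30 °C.
5. Harvest each after five doublings, matching generations rather than hours, and freeze the pellets.

Score strains against vehicle, then judge agreement between peptides against agreement between replicates. Retest apparent differences individually.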